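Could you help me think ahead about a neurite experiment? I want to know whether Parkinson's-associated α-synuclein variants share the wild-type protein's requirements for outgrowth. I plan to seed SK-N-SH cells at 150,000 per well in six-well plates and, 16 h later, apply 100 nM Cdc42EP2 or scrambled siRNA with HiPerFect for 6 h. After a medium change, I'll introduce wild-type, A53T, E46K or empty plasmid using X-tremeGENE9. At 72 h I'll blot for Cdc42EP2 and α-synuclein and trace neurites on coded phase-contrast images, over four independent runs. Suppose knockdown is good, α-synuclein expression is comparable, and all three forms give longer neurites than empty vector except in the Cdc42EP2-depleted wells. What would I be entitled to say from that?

Let's start with what a traced neurite reports. Its length reflects extension minus retraction, in whichever cells remain attached, transfected or not. Untransfected cells dilute a plasmid's effect, but we already see that effect in the scrambled wells, and comparable α-synuclein expression argues against its disappearing through poor plasmid delivery after knockdown.

Could two transfections and 100 nM RNA simply leave the cells unable to respond? That stress would have to erase the whole gain in length. Yet the scrambled wells get the same reagents, RNA dose and timing, and they respond to all three forms. If the procedure were responsible, we would lose the effect there too, so we can dismiss this.

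What scrambled RNA cannot mimic is the targeting sequence's own effect on other transcripts. This is credible at 100 nM, although the unintended target would have to remove this particular response, so Cdc42EP2 loss remains the likelier explanation. A second, non-overlapping siRNA or a resistant rescue construct would secure the assignment.

We should also ask whether depleted cells can grow neurites at all, since Cdc42EP2 helps organise actin and septins. Our empty-vector wells help here. If their neurites are similar with either siRNA, depletion has selectively removed the α-synuclein gain. If they collapse, we have a more general requirement for outgrowth. Either way, a variant that bypassed Cdc42EP2 should still beat empty vector after knockdown, and neither does.

So we can say that A53T and E46K, like wild type, promote neurite outgrowth in SK-N-SH cells, and that Cdc42EP2 knockdown prevents this for all three, supporting a shared requirement. We should show that by comparing the gain over empty vector between the two siRNA conditions. The claim rests on one siRNA for now, and it does not establish direct binding, identical mechanisms or a role in Parkinson's disease.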